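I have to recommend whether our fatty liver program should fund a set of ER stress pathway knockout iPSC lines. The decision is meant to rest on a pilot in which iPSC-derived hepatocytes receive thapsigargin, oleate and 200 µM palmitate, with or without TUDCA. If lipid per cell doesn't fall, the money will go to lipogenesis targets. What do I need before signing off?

TUDCA can lower lipid in these cells at 0–50 µM palmitate yet show no effect at 200 µM. This pilot could therefore make me abandon a good project. I'll request 500 µM TUDCA versus vehicle at 0 and 50 µM palmitate, retaining 25 µM oleate and 1 µM thapsigargin. Matched wells with fatty acids alone will tell me how much the stressor adds. Rescue there earns a follow-up with an unrelated chaperone, and if that also reduces lipid and stress markers, I'll recommend funding the lines.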